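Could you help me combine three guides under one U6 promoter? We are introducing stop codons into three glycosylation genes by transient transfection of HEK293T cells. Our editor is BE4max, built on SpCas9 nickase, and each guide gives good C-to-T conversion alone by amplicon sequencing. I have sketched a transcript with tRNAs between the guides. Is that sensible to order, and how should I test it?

Yes, order the design with the tRNAs. Such separators can be needless with engineered, nuclease-dead Cas12j-8 editors, which can use plain repeat-spacer arrays in HEK293T cells. Your editor is built on SpCas9, however. It does not release its own sgRNAs from a joined transcript, so providing a way to separate them is the right approach.

1. Keep each validated spacer with its complete sgRNA scaffold, and place a tRNA between successive guides. Cellular RNase P and RNase Z will cut at the tRNA boundaries.

2. Check for internal runs of four or more Ts, which can stop U6 transcription early, and end the cassette with a terminator.

3. Sequence the entire insert, since repeated scaffolds and tRNAs can recombine during cloning.

4. Transfect replicate wells with the cassette, each guide alone and a mixture of the three plasmids. Use equal editor and total guide DNA, and include a no-guide control.

5. Compare conversion at each intended cytosine. Keep the cassette if it matches the mixture, and try repositioning any guide that lags.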